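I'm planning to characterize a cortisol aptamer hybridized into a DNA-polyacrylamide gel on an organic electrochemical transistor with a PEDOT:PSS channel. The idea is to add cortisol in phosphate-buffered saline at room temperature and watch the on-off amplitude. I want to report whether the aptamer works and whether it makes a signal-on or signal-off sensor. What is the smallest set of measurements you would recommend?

A quick room-temperature answer could label a real binder inactive, or give it a polarity that is wrong in a warmer setting. Responses on this platform can change sign between about 20 and 35 °C. Reversal has been seen with two sequences, and only one is known to pass through a silent stretch, at 25 to 30 °C, where it goes on binding in solution.

Your minimum is one near-saturating dose at about 21, 25 and 35 °C, plus the intended operating temperature. Go well above the solution dissociation constant, as the immobilized aptamer may appear to bind more weakly. Subtract the starting amplitude from the dosed amplitude at each temperature, keeping the sign. Replicates should agree, and vehicle-only and nonspecific DNA controls should remain flat.

Follow any null result with isothermal titration calorimetry at that temperature. A curve clearly different from the dilution control establishes that the free aptamer binds.

Report a single polarity if it holds across your operating range. Otherwise, report the direction, or the silence, temperature by temperature.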